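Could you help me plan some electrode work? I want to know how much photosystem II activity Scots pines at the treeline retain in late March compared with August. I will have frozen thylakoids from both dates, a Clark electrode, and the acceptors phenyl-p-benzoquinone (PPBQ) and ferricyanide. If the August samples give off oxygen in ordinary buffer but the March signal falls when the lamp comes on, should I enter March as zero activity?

A Clark trace is oxygen production minus consumption, and freeze-thawed pine thylakoids can consume oxygen in the light even with your acceptors present. That uptake is stronger in early spring and can pull the trace negative while photosystem II is still working. August traces can turn downward too. A dark baseline cannot correct for something that happens in the light.

Measure both dates from zero oxygen. Put 500 µL of storage buffer with 250 µM PPBQ and 500 µM ferricyanide in the chamber at 10–12 °C, and bubble nitrogen until the signal is zero. Add thylakoids containing 50 µg of chlorophyll. Another 8–10 seconds of bubbling, back to zero, is a workable way to clear the oxygen they carry. Shut off the gas, seal, and give 60 seconds of light at 800 µmol photons m⁻² s⁻¹.

In Scots pine, this restores slow net evolution in early-spring samples. Call the yields net, because evolved oxygen could feed uptake again. Do not enter March as zero from an air trace; compare the purged yields instead.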